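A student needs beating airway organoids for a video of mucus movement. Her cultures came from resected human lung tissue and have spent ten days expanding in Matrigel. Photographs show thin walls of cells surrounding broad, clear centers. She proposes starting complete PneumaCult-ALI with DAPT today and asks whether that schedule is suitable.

1. What is the usual approach, and when does it fail? Cultures go directly into differentiation medium. Solid nasal organoids may then barely beat, probably because their cilia lack space.

2. Does that apply here? No, her lung organoids are already hollow. Four growth-factor-free days to open lumens would be unnecessary. Even for nasal cultures, labs report mixed results, so users should check that step against a direct switch.

3. What should she do? She should switch today as planned, then score beating across all organoids.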